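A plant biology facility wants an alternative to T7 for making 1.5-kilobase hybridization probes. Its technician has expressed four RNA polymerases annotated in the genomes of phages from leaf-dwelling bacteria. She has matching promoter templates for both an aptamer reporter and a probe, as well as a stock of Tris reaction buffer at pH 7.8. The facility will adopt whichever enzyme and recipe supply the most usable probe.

A transcription signal reflects how well an enzyme works at the pH tested, and some phage polymerases work best within a narrow band around 6.5.

Question 1. What could go wrong if she uses only her stock buffer?

Answer: She could underrate a good enzyme by a factor of about two to six and abandon it. Only a little evidence describes this behavior, so she must find out experimentally whether her four share it.

Question 2. Would testing pH 6, 7 and 8 solve that?

Answer: It might not, because those points can straddle the peak. Her opening experiment should include 6.5 itself, in 40 mM MES, beside 7.5 in 40 mM HEPES, at 37 °C. Tris cannot hold the lower value well. Faint producers deserve a half-unit series from 6 to 9 before rejection.

Question 3. How should she choose the winner?

Answer: She should dilute all samples into one neutral dye buffer, subtract background, and express each enzyme's top reading as a fraction of T7's top reading. She should then make the probe at each contender's preferred pH and compare purified mass times the fraction that is full length on a denaturing gel.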